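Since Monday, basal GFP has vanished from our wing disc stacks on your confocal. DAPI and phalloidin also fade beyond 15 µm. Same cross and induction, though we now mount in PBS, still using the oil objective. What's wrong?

The PBS mount is almost certainly the cause. An oil objective is designed for a refractive index of about 1.52, while PBS is about 1.33. The mismatch produces spherical aberration that worsens with depth, so the pinhole rejects more and more of your signal. DAPI and phalloidin fading too points to the optics, and your basal GFP is probably still there.

For fixed discs, go back to your previous mountant, or use Vectashield or 80 to 90% glycerol buffered to about pH 8 with antifade. Pass the discs through 50% glycerol first, then let them equilibrate in the final medium for at least an hour, or overnight at 4°C. You can probably rescue this week's samples if they haven't dried out, by floating the coverslip off with PBS and remounting.

If you need PBS, for example because the discs are unfixed, use a water immersion objective with its correction collar set for your coverslip. Silicone immersion is the next best choice. Raising the laser power with depth recovers some brightness, but it adds bleaching and won't restore resolution.

The quickest test is to image one PBS slide with a water objective, or split a batch of stained discs between PBS and the old medium and compare xz views at identical settings. All three channels should recover together.

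If they still fade, check how far the tissue sits from the coverslip, since discs can float in PBS and a thick spacer adds unnecessary depth. Use a number 1.5 coverslip and a spacer only just thick enough to prevent squashing. Check also that nobody changed the immersion oil or moved a correction collar on Monday. When the basal surface is what matters most, mount that side facing the coverslip, which helps with any objective.

Leave the stacks taken since Monday out of any intensity comparisons, because the loss with depth will make the GFP look falsely apical.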